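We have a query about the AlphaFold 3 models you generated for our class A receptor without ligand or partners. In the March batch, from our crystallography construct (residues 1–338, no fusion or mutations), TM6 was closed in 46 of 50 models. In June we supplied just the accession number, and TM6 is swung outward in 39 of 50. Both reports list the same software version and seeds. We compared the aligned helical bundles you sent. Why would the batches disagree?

The likeliest cause is the sequence. The accession would give the full-length receptor, and AlphaFold 3 can place its disordered C-terminal tail in the G protein cavity, where it may prop TM6 open like a partner, even at low pLDDT. Trimming the bundles afterward would hide the tail but leave TM6 displaced.

- Compare the input sequences, then inspect the untrimmed June models for residues beyond 338 in the cavity. Occupancy in the 39 open models but not the other 11 would be strong evidence.
- If the cavity is empty, compare alignments and templates, which can change with sequence length or database updates despite identical software and seeds.

The deciding test is to rerun both lengths with matched templates and the June alignment, cropped for 1–338. Opening that disappears with the shorter input implicates the tail. Use the March batch for your construct, checking that helix 8 is intact, and treat any tail insertion as a probable artifact. Neither batch's counts measure how often the real receptor opens.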